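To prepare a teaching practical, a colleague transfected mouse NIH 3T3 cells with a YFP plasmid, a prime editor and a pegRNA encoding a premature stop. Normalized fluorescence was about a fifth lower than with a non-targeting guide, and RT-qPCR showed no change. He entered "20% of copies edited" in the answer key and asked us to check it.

Dimmer cells can result both from installed stops and from nickase targeting alone, which can lower protein while mRNA stays level. A non-targeting guide misses the second contribution, so the key probably overstates editing. He should add matched wells receiving the same pegRNA with Cas9 H840A lacking reverse transcriptase. Background equals one minus the ratio of their normalized signal to the non-targeting signal, and needs measuring afresh in these cells. The key's efficiency should come from deep amplicon sequencing, dividing reads with exactly the intended edit by all aligned reads.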